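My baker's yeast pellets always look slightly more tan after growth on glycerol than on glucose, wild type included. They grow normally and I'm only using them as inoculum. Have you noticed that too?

I don't see pellets myself, but a slightly more tan colour on glycerol is normal for baker's yeast. Glucose represses respiration, whereas glycerol has to be respired, so the cells build more mitochondria and more cytochromes. These haem proteins shift the pellet from cream towards beige or light brown. Since your wild type does the same and everything grows normally, there is nothing to fix, and you can carry on using them as inoculum.

Just keep the preculture carbon source and growth phase the same across strains you want to compare, because both affect the lag after transfer.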